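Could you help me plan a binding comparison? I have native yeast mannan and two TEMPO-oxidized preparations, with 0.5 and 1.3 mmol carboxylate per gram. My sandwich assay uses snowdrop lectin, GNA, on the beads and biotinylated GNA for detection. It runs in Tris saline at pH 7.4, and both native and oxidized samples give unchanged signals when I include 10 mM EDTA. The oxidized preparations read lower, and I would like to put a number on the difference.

Your existing buffer is suitable. Extra work on calcium is warranted when a calcium-dependent lectin, such as human mannan-binding lectin, is compared on native and carboxylated mannan. There, the standard 5 mM can make the derivative seem worse than it does at higher levels. GNA needs no calcium to bind, as your EDTA result confirms, so a calcium series is unnecessary.

Prepare twofold dilutions of all three polymers and run them together in replicate, with identical bead amounts, incubation times and washes. Extend the dilutions until each curve has several points below saturation. Subtract the polymer-free blank, and check sugar specificity by competition with methyl α-mannoside.

Pick a signal within the rising portion of all three curves. Divide the concentration of each oxidized preparation needed to reach it by the corresponding native concentration, and report those ratios with their uncertainty and the buffer composition. They describe capture and detection together, so avoid calling them affinities. If you want to attribute the decline to chain breakage, measure molar mass first.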